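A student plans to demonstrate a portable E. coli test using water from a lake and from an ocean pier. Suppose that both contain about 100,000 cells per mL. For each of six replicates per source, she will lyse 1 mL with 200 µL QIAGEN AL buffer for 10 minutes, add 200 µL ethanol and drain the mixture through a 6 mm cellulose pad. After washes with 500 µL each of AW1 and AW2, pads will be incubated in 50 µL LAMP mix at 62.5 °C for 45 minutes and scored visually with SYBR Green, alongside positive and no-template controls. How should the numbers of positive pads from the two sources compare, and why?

The main difference I see between these waters is roughly 0.6 M salt in seawater, including magnesium and calcium. The positive control wouldn't reveal its effects unless prepared in seawater, so I can't assume they cancel.

Could salt hide the E. coli? It shouldn't stop detergent and guanidinium from lysing cells, and with ethanol it tends to help DNA stick to cellulose. Carryover could inhibit LAMP, but even 10 µL of retained seawater would be rinsed by a millilitre of washes, leaving far too little to matter.

I also wonder about capture. The mixture is only about 14% ethanol, with AL diluted sevenfold, so lysis and binding may be inefficient, and the lake sample lacks the extra help from salt. Recoveries could therefore differ. However, each pad receives about 100,000 genomes, and LAMP needs roughly tens to hundreds. Even 1% recovery leaves 1,000 copies, and a visual endpoint at 45 minutes would barely distinguish that from ten times more.

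I expect about six of six positive pads from each source, provided the controls behave. Both samples should be well above the detection limit, although matching counts wouldn't establish equal sensitivity at lower concentrations.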